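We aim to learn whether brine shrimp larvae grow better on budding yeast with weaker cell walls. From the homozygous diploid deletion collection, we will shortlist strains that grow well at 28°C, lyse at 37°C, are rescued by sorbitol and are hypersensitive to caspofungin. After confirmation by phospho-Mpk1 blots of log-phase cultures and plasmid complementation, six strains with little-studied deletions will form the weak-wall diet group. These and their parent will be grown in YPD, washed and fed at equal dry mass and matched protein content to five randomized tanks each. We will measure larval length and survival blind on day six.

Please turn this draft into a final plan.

The feeding trial is well protected against ordinary biases. Equal dry mass and matched protein address the most obvious nutritional differences, washing removes spent YPD, and randomized tanks with blind measurement limit handling effects. Complementation makes it unlikely that a stray mutation explains the wall phenotype. Each deletion could have its own nutritional side effects, but agreement across six different genes would argue against that explanation.

I am less convinced that the yeast reaching the larvae will have weaker walls. The strains qualify by failing at 37°C or under caspofungin, yet were also chosen to grow well at 28°C, where their walls may be adequate. Raised phospho-Mpk1 shows that the cell is responding to wall stress, and that response can add chitin and cross-links. The mutants might therefore be as hard to digest as their parent, or harder.

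The draft also leaves the harvest stage open. The blots describe log-phase cells, whereas cultures grown to saturation for bulk feed develop thicker, more resistant walls. Harvesting everything at the same hour could also catch the parent and mutants at different stages, altering both digestibility and storage carbohydrate. I cannot tell which way this would push larval growth, but a null result could simply mean that the diets never differed as intended. Premature bursting in the tanks worries me less, since seawater gives osmotic support comparable to sorbitol.

For the final plan, grow every feed batch at 28°C and harvest each strain at the same mid-log stage used for the blots. Before fixing the six strains, compare their washed feed with the parent's in a Zymolyase lysis time course, after an hour in tank water, and retain only those that reproducibly lyse faster. Then run the five tanks per strain and the day-six measurements as drafted, with the strain as the replicate for the claim about weak walls.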